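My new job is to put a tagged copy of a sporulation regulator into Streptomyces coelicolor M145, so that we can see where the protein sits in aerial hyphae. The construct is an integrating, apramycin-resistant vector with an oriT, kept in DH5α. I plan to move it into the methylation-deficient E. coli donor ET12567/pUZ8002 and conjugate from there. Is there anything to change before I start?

Most people would go straight to the methylation-deficient donor, and here they would be right.

I pause only because that habit can cost every colony in another organism. In Methylotuvimicrobium alcaliphilum, a plasmid that electroporates successfully from Dam⁺ Dcm⁺ TOP10F gives nothing from Dcm⁻ or Dam⁻ Dcm⁻ hosts, apparently through loss of methylation. With an unfamiliar recipient I would therefore compare source hosts before committing. But my recipient is S. coelicolor, which has well-characterized methyl-specific restriction. It attacks methylated incoming DNA, and unmethylated plasmid gets established far more efficiently. The choice of host is already settled.

These are my steps.

1. Transform ET12567/pUZ8002 with the construct. Select with apramycin, keeping kanamycin for the helper plasmid and chloramphenicol for the dam mutation.
2. Grow a colony overnight, dilute it into fresh selective LB, and grow to an OD600 of about 0.4.
3. Wash 10 ml of cells twice in plain LB, so that the antibiotics don't carry over, and resuspend them in 1 ml.
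4. Heat about 10⁸ spores in 0.5 ml of 2×YT at 50 °C for 10 minutes, then let them cool.
5. Add 0.5 ml of donor, spin briefly, and spread on mannitol soya flour agar containing 10 mM MgCl₂. Plate spores without donor as a control.
6. After 16 to 20 hours at 30 °C, overlay each plate with 1 ml of water containing 0.5 mg of nalidixic acid and 1 mg of apramycin.
7. Restreak the exconjugants on both antibiotics and confirm integration by PCR before imaging.

The DH5α stock remains my archive, since dam mutants accumulate mutations faster. I'll transform ET12567/pUZ8002 today and conjugate as planned.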